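How can a survey find things that aren't there? Ecologists who accept every call or dropping as proof of a resident animal overestimate how many plots are occupied. Old droppings sometimes look fresh, calls drift in from outside, and the mistakes add up.

Neuroscientists meet similar trouble when comparing daily images of nerve terminals in young mice. A labelled spot that merely moves is scored as one terminal lost and another formed. Both methods record ordinary variation as discovery.

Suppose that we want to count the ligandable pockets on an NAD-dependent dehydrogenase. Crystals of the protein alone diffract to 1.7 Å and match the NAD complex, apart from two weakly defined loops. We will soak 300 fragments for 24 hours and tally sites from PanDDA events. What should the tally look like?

Here too, any departure from a baseline counts as a finding, so a variable baseline will manufacture findings. PanDDA flags density that differs from the average crystal. Without NAD, the loops can shift like the wandering spots, and empty sites get scored as occupied, like the vacant plots. The tally will probably be inflated, with false sites concentrated around those two loops.

Good diffraction and a matching fold do not prevent mobile loops from swamping an apo screen. Unlike the ecologist, however, we can remove the source of error. Since the NAD pocket is already known, fill it by co-crystallizing with saturating cofactor, starting at 5 mM. Run about 40 solvent-only crystals through PanDDA, and begin counting pockets once the loops give no recurring events.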